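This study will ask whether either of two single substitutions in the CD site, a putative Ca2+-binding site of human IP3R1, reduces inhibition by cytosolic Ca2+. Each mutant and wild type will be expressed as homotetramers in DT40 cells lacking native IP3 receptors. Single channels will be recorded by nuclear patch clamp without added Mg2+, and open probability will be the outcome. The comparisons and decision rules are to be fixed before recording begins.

The primary comparison will use 100 µM Na-ATP and 1 µM IP3. A secondary comparison will use 5 mM Na-ATP at the same IP3. The higher level cannot serve alone, because CD-site mutants with impaired inhibition can shut down normally in it. We will not substitute a 10 µM IP3 arm, since the site's double mutant remains masked at that dose.

Free Ca2+ will be calculated with ATP binding included and measured in each solution. Both series will span activation, peak and decline, reaching at least 100 µM Ca2+. Sampling will allow for a peak near 1–10 µM at low ATP and below 1 µM at high ATP.

Each mutant will be compared only with wild type at matching ATP and free Ca2+. Greater open probability on the descending limb, with similar activation and peak, will count as weakened inhibition. A difference confined to 100 µM ATP will be described as masked at 5 mM, with no mechanism assigned. If both comparisons are negative, we will state that these conditions revealed no defect. Both sets of curves will be reported whatever the outcome.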